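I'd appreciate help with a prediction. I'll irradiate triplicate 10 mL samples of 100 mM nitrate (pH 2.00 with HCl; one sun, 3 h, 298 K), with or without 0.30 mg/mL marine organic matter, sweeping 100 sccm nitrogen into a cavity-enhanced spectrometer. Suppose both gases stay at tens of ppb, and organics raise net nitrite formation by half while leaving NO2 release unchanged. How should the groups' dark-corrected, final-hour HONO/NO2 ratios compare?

Nitrate photolysis gives NO2, which is poorly soluble and is swept out, and nitrite, which must be protonated to leave as HONO. The pKa of HONO is about 3.2, so roughly 94% is protonated at pH 2.00. Once the system settles, HONO release follows net nitrite formation.

Could three hours of photolysis and acid removal shift the pH enough to change that? Each sample holds about 100 micromoles of free acid. You will pass 18 litres of nitrogen, roughly 0.8 mol, which at 50 ppb carries about 40 nanomoles of each gas. Even allowing for products remaining in solution, proton consumption is of the order of 1% or less, and HCl barely evaporates from such a dilute solution. With both groups starting at pH 2.00, the protonated fraction will effectively stay fixed.

HONO should therefore rise by half while NO2 stays the same, making the dark-corrected, final-hour HONO/NO2 ratio about 1.5 times as high with organic matter as without it.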